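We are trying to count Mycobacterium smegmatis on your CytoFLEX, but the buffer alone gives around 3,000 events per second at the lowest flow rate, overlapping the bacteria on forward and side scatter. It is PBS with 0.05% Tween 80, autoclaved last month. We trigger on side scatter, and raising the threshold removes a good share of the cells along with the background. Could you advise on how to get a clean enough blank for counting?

The buffer is the most likely source, as autoclaved, stored Tween and PBS can contain particles that scatter like bacteria. I'd work through it in this order.

1. Run freshly filtered ultrapure water at your current settings. If it is quiet, the buffer is responsible. If it is noisy, run Daily Clean, prime to clear bubbles, and ask us to check the sheath and its filter.

2. Make fresh PBS, add Tween from an unautoclaved stock, and filter at 0.1 or 0.22 µm that day. Discard the first few millilitres and rinse your tubes with filtrate.

3. Compare PBS with and without Tween. If Tween adds background, try 0.01 to 0.02% or tyloxapol. Mix gently, because bubbles count as events.

4. Reset the threshold just below the bacteria. Aim for 1,000 to 2,000 cells per second at 10 µL per minute, with the blank below a few percent of that.

5. If overlap persists, stain with SYTO 9 at about 2 to 5 µM for 15 minutes and trigger on FITC height, using buffer plus dye as the blank. For total counts, heat-killed cells stained with SYBR Gold are a good alternative.

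Before counting real samples, check that a twofold dilution series halves the count at each step. Clumps register as single events, so disperse every sample the same way.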